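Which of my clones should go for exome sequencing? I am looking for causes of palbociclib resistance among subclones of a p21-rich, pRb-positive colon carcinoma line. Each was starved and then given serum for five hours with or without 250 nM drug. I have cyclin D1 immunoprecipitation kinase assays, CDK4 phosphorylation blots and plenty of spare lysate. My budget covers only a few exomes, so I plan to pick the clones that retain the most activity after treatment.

Rank them by how much cellular pRb phosphorylation survives treatment. Your present ranking could spend the budget on sensitive clones, because they too can retain cyclin D1-associated activity and CDK4 T172 phosphorylation.

Washed beads show what the kinase can do once the reversible drug has presumably gone. Moreover, although cyclin D1-CDK4 mostly carries p21 beforehand, the active kinase after treatment appears to be p21-free. Your antibody collects it anyway. The decrease shows up when you precipitate p21.

I would select the clones as follows.

1. Use DNA labeling to confirm that each clone is in G1 at harvest, so that timing differences do not pass for resistance.
2. Measure R = phospho-pRb T826 / total pRb in whole lysates. Calculate treated R / vehicle R for each clone and the parent, and repeat across doses.
3. Shortlist clones that need more drug than the parent to lower R, and confirm resistance in a growth assay before sequencing. A clone with suppressed R is being inhibited at this time point, however active its beads are.
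4. To characterize the candidates, run cyclin D1, cyclin D3 and p21 precipitations from the same lysate. Measure activity and recovery of CDK4, cyclin and p21. Express activity and the most acidic CDK4 spot on two-dimensional gels relative to recovered CDK4, keeping the recovery values because ratios conceal redistribution.
5. Expect sensitive cells to lose activation in the p21 precipitate alone. Do not select on that result by itself, since reduced CDK2 or CDK7 activity can mimic it.
6. Treat parental cells with roscovitine throughout stimulation to verify that you can detect a loss of cyclin-bound phosphorylation.

The evidence for this pattern is qualitative and limited to one line. Test it by depleting p21 from treated parental lysate and checking that active cyclin D1-CDK4 remains. Recheck it for longer treatments or any clone with little p21.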